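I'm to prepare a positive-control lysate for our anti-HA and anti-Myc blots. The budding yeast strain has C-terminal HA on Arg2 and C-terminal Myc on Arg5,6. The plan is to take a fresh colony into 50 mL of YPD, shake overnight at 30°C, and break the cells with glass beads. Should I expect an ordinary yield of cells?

Two tags within one enzyme assembly make me pause, because added bulk can spoil contacts in ways that a model misses. A dye on an apparently dispensable part of the cell-wall precursor lipid II can stop an antibiotic from clustering it, probably by getting in the way.

This particular pair, though harmless singly, can leave yeast needing arginine. I couldn't dismiss that by arguing that cleavage leaves Arg2's partner untagged, or by pointing to a different genotype that copes. In minimal medium I'd expect hardly any pellet.

But the defect limits growth only when cells must make their own arginine. YPD supplies it, and these cells stay in YPD until harvest. Nobody will infer pathway activity from the lysate, which only has to contain the epitopes. I expect a normal, dense culture, so I'll inoculate the 50 mL and lyse it in the morning as planned.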